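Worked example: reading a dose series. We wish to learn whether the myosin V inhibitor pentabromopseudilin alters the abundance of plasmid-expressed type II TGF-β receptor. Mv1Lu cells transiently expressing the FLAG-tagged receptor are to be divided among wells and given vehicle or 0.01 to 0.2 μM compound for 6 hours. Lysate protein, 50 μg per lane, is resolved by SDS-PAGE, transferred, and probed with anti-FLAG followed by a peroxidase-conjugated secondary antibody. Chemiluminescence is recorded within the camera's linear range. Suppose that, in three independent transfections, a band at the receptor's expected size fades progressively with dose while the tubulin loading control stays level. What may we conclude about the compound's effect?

I'll start with where the signal originates. Each transfection is divided among the wells, so differences in plasmid uptake should not track dose. The receptor is then made, glycosylated, trafficked and degraded, and the compound could act at any of these steps, including expression from the plasmid's promoter. Any resulting loss would still be a real change in abundance.

At lysis, I wonder whether receptor could be left in a discarded pellet, since a trafficking inhibitor might move it into detergent-resistant membranes. Simple internalization would not hide it, because ordinary detergent lysis dissolves endosomes. A large share would have to become insoluble to explain the fading, which seems less likely than loss, and lysing directly in SDS would settle it. On the gel, altered glycosylation or ubiquitination could move receptor elsewhere, but that should produce a shifted band or smear, and none is described.

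At detection, could anti-FLAG be recognizing a native mink protein? Such bands occur, but this one would have to match the receptor's size, outshine a plasmid-expressed target and itself decline with dose. That is an unlikely coincidence, and a constant background band would only understate the decline. An untransfected lane would confirm the identity, but I don't need it to favor the obvious reading. Level tubulin and linear detection argue against loading or imaging artifacts.

I conclude that pentabromopseudilin lowers the abundance of the tagged receptor in these cells, dose-dependently, within 6 hours. The blot does not distinguish faster degradation from reduced synthesis, establish myosin V as the responsible target, or show that the endogenous receptor behaves likewise.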